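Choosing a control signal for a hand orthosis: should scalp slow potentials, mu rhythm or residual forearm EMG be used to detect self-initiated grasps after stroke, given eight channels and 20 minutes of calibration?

Use residual forearm EMG if the person can produce any repeatable activity, even without visible movement. It calibrates in minutes, responds within about 200 ms and usually gives far fewer false triggers than EEG.

Place bipolar pairs over the finger flexors and extensors, with one on the upper arm to catch synergies. Filter at 20 to 450 Hz and trigger when the 100 ms RMS stays about three standard deviations above a running resting baseline for 100 ms. Collect 30 to 40 attempts, plus rest and reaching without grasping. Calibrate with the orthosis on, and ignore triggers while it moves, since stretching spastic muscles can mimic intent. If co-contraction defeats the threshold, try linear discriminant analysis across channels.

If EMG is absent, use mu and beta desynchronisation at 8 to 30 Hz, covering both sensorimotor areas because the lesioned side may respond weakly. Expect delays of half a second or more. Slow potentials are worth trying when tight timing for plasticity training is the priority, but drift and movement artefacts make them hard to calibrate in 20 minutes.

Reserve the last five minutes for continuous use, counting missed grasps and false activations per minute.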